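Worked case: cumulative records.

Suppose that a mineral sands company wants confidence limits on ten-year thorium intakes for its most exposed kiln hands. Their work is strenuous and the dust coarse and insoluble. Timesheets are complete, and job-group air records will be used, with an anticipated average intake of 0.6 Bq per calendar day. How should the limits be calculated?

Uncertain working hours often trouble such reconstructions, but complete timesheets remove that difficulty.

Notice instead that all the data describe the surroundings of a group. Limits calculated from their scatter omit any consistent difference between those surroundings and what an individual takes in.

Here bioassay could give three to four times the recorded intake, probably through some combination of sampler losses, uneven exposure and heavy breathing. Even the upper limit might then be too low.

The records therefore need an independent test. Years at 1 Bq/day produce about 0.2 mBq/day in urine, so these workers should excrete roughly 0.12 mBq/day, well above ICP-MS detection limits of 0.002–0.01. Confirm that this also clears dietary background in unexposed controls, and collect repeated 24-hour samples. Divide each net result by the worker's own ten-year Type S prediction for 1 Bq/day. Verify sampler efficiency, group uniformity and breathing rate, and where disagreement persists, reassess the individual's intake before attaching limits that include model uncertainty.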